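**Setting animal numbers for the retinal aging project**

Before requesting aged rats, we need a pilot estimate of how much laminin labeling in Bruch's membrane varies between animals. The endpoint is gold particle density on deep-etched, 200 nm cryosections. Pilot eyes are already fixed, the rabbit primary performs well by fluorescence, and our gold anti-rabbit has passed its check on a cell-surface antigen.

1. Establish bridged labeling before estimating variance. Gold conjugates appear to penetrate dense matrix badly, which neither existing check would reveal. Near-empty images would make counting noise inflate the animal request.
2. Block refixed, quenched sections overnight at 4°C in 2% IgG-free BSA/PBS. Goat serum or contaminating bovine IgG could attract the final conjugate.
3. Leave the primary on overnight at 4°C, then give three 20-minute PBS washes to clear free antibody.
4. Bridge with unconjugated goat anti-rabbit IgG for two to three hours and wash again. Being smaller, it may reach primaries that gold misses and multiply the available binding sites.
5. Detect the bridge with 12 nm gold anti-goat, diluted 1:15, for two hours. Wash and postfix to retain the particles.
6. Titrate the bridge against controls lacking primary or bridge, and include an ordinary two-layer section. The approach has little validation across proteins, so verify that counts per membrane length improve.
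7. Calculate group sizes from between-animal variation under the final protocol, because changing the labeling changes that variation.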